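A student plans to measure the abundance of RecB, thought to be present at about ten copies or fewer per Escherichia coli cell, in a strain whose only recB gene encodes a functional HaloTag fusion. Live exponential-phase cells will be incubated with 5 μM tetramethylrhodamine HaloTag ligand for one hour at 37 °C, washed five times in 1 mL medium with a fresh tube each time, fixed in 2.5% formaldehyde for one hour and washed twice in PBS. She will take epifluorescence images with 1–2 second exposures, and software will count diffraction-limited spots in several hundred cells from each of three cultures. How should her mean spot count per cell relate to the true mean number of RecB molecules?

Each RecB carries one tag, and each tag binds one dye covalently, so we begin with one potential spot per molecule. What could add spots or remove them?

The dye is in huge excess, so leftover ligand might be mistaken for protein. To matter, it would have to leave around one or more immobile spots per cell. However, unreacted ligand can leave live cells, five washes dilute it enormously, and fresh tubes prevent carryover from the plastic. E. coli has no native HaloTag, and the ligand has no free amine for formaldehyde to fix. Any dye still diffusing blurs into background over 1–2 seconds, while fixed RecB stays sharp. We would expect well under one false spot per cell, which the untagged parent would readily confirm.

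In the other direction, some molecules could go unseen. An hour at 5 μM should label nearly all folded tags, although a few dyes will be dark, bleached or out of focus. Two molecules within roughly 250 nm will also merge. With about five scattered over a cell of two to three square micrometres, we might lose roughly 10–20% that way, and somewhat more in the most crowded cells. That would become a serious limit at tens of copies, but we are below that range.

Her mean spot count should therefore track the true mean closely, at nearly one spot per RecB molecule, with a modest undercount more likely than an overcount. We can treat the plan as a sound direct measurement of copy number.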